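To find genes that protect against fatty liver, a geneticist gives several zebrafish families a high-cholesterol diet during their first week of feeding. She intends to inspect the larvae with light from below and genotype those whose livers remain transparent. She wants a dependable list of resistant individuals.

Question 1. Why might she pick the wrong animals?

While food is still being offered, perhaps one susceptible larva in three has a transparent liver and would pass as resistant.

Question 2. What should precede sorting?

She should keep the larvae in food-free water for two full days. Stopping at 24 hours leaves many responders unrevealed.

Question 3. What needs checking?

Plain-diet siblings must remain transparent through the same fast. The interval is only lightly tested and strains vary, so she should track individuals at 0, 24 and 48 hours, then check candidates with a lipid stain.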